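A cell biologist would naturally assume that equal bands on a blot mean equal activity. Yet I read that cells engineered to express the transporter SLC7A11 tend to import less cystine than natural expressers with matching bands, probably because other transporters contest the partner it needs to reach the surface. My note in the margin says that abundance predicts little when access is contested.

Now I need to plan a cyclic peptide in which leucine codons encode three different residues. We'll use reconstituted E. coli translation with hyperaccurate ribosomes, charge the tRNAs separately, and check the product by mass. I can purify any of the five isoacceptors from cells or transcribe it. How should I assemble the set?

Equal tRNA concentrations would be my matching bands, and the codon my contested partner. If I mix sources, natives can displace transcripts, probably helped by their modifications, and I'll get wrong residues at the transcripts' codons. These ribosomes stop third-position G:A mismatches but not C:A. More partner might help the transporter, but more template would only repeat the same unequal contest.

I need rivals of comparable strength, so all five will be transcripts, which is cleaner than replacing only the broad wobble readers. I'll map codon shares with isotope-labelled leucines at 5 µM per tRNA, watching the A-ending codons. With the real residues, I'll recheck at 10–15 µM and raise any loser toward 30 µM.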